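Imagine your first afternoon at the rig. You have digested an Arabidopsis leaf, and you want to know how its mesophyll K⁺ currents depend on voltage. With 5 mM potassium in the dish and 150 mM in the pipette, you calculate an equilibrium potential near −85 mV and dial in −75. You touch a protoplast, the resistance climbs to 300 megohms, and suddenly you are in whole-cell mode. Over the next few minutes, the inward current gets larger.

Report that as K⁺ channel activation, and you may be describing a dying cell. Without a gigaseal before break-in, these protoplasts often develop runaway inward current under negative holding.

So approach the next cell with the command already at zero. Yes, potassium channels stay open, but the current usually shrinks and steadies within ten minutes. Check the seal with small steps, keep negative pulses brief, and come back to zero for twenty to thirty seconds between them. This is one laboratory's practical experience, so watch how your own cells fare.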